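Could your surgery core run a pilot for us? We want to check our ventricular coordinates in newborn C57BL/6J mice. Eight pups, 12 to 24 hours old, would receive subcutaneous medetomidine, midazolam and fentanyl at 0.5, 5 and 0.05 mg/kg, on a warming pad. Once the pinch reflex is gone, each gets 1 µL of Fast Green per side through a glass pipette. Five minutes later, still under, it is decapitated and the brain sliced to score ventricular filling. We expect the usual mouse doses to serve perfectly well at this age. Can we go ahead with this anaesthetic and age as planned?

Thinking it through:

Does a newborn handle these drugs as an adult does? Not quite. Its liver and kidneys clear them slowly, and its breathing control is immature. I would expect prolonged sedation and possibly marked respiratory depression. That would worry me if the pups had to wake, nurse and return to the dam. Here they are killed five minutes after injection, so recovery does not matter.

Could breathing fail within that window? It may slow or pause. But newborn mice tolerate low oxygen far better than adults, and the readout is where the dye sits. I would not expect brief respiratory depression to change that. Could the anaesthesia be too light instead? Responses can vary at this age, but you wait for loss of the pinch reflex. A pup that still responds simply does not proceed.

What does the pup do during the wait? It loses heat quickly, which the pad covers. It also keeps making and moving cerebrospinal fluid. That spreads the dye through the ventricles, which is what you want to see. Five minutes is too short for much clearance, and a misplaced injection should still show as a local deposit. Is the volume excessive? One microlitre per side is ordinary for newborns, and the soft skull admits a glass pipette.

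I find nothing likely to defeat this terminal pilot, and I am fairly confident you can go ahead with this age and anaesthetic under your approved protocol. I would dilute the mixture so that a pup of about 1.5 g receives an accurately measurable volume. I would also repeat the pinch test just before decapitation.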